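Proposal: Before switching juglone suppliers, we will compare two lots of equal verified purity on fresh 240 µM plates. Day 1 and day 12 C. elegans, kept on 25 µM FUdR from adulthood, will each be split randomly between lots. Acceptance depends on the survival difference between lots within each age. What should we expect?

Review: Internal hatching might ordinarily kill the younger adults, but FUdR prevents that.

Sampling just two ages can conceal a rise and fall between them. Juglone resistance can peak near day 3, with day 1 below day 12, making aging look beneficial. Labs differ on this, so anyone claiming an age trend should check intermediate days and other stressors.

That error requires one age to serve as the baseline for another, however. Your comparisons are between worms of the same age, so any day 1 sensitivity applies equally to both lots. Expect similar curves within each pair, whichever age lasts longer. Run it as written, scoring hourly, and check agreement between lots at each age.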